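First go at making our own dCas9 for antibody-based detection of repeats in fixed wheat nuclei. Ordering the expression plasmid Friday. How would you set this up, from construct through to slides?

I'd order E. coli codon-optimised S. pyogenes dCas9 (D10A, H840A) in a T7 vector, with six ALFA tags at each end, separated by five-residue glycine-serine linkers, and a TEV-cleavable His6-MBP at the very N terminus. With two antibody layers, signal rises roughly in proportion from three to twelve tags, so three per end costs about half the brightness. Short linkers won't replace copies, and twelve per end labels more weakly with more background. Before Friday, check that the map has both arrays and that they survive cleavage. Anti-Cas9 is a useful backup.

Express in BL21(DE3), inducing at an OD600 of 0.6 with 0.2 mM IPTG overnight at 18 °C. Purify on nickel in 500 mM NaCl, cleave, lower the salt and run a heparin column to remove MBP and bacterial nucleic acid. Store small aliquots at −80 °C in 20 mM HEPES pH 7.5, 150 mM KCl, 1 mM DTT and 10% glycerol. One litre should be plenty.

Buy synthetic crRNA and tracrRNA, choosing two or three NGG-adjacent targets per repeat, plus a telomere guide as a positive control. Anneal them, then mix with dCas9 at about 100 nM each for 10 minutes at room temperature, in the same buffer with 5 mM MgCl2, 1% BSA and 0.1% Tween.

Fix young leaves in 2% formaldehyde for 20 minutes on ice, including five under vacuum. Overfixation blocks binding, so compare a 10-minute fix too. Rinse, chop in LB01 buffer, filter through 35 to 50 µm mesh and spin onto slides. Block, add 30 µl of complex and incubate for an hour at 37 °C, without denaturing. Wash, then postfix in 4% formaldehyde for five minutes to hold the complex in place. Reblock and apply anti-ALFA minibody (a nanobody fused to rabbit Fc) at 1:500, then Alexa 488 anti-rabbit at 1:100, each for an hour at 37 °C followed by washes, and finally DAPI. Scarce repeats may still be dim, so titrate on an abundant one first.

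Include a no-guide slide and one with ATTO 550-labelled tracrRNA. Foci with the labelled RNA but none with the antibody point to detection, while neither suggests fixation, guide or protein. Commercial dCas9 will test the last of these, and with labelled tracrRNA it is the simpler route if you can forgo antibody amplification.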